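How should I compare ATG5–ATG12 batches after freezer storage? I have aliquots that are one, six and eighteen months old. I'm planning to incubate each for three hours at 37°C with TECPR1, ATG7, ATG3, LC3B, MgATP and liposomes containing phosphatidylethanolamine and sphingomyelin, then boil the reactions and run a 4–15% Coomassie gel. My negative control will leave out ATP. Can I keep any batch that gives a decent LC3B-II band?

Even a dead batch could pass that test. ATG7 plus ATP yields a soluble LC3B form at the LC3B-II position, and your negative control eliminates both, so it looks reassuring regardless.

Give each batch a control missing ATG3. Ultracentrifuge the tubes before adding sample buffer, so that lipidated protein sediments with the liposomes. Match the final pellet and supernatant volumes and load them equally. Express the fast pellet band as a percentage of every LC3B band in those two lanes, then deduct the control's percentage. Choose which batches to keep from that number.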